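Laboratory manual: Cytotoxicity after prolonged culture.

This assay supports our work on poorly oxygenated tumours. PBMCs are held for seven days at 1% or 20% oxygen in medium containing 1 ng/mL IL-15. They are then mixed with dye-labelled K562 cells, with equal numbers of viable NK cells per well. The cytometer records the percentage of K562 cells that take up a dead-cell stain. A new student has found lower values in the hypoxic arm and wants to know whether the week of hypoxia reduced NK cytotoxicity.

Keep the seven-day schedule and compare target death directly.

A late harvest causes trouble when NK function is judged from CD107a or IFN-γ staining. In whole PBMCs, both are suppressed on day 3, but by day 7 degranulation evens out and IFN-γ can be higher in hypoxia. The cytokine reversal probably reflects normoxic cells dividing and losing output. This assay counts dead K562 cells, however, and the killing deficit persists through day 7. There is no reason to repeat it on an earlier day.

1. Count viable NK cells in each culture at harvest, as the protocol already requires. Normoxic cultures proliferate more, so equal PBMC numbers might supply unequal numbers of effectors.
2. Plate several NK-to-target ratios in replicate, using one batch of labelled K562 cells. A range keeps the comparison from resting on wells where killing is saturated or barely detectable.
3. Include targets alone at both oxygen levels, because each arm needs its own measure of spontaneous death.
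4. Incubate for five hours at the oxygen level used for culture. This prevents reoxygenation from becoming another variable.
5. Add the dead-cell stain and gate on labelled targets, so that dying PBMCs are excluded.
6. Calculate specific killing as 100 × (percent dead with effectors − percent dead alone) / (100 − percent dead alone). This removes death that would have happened anyway.
7. Average replicate wells and compare the two arms within each donor, because baseline killing varies widely between people. Plot both curves and give the paired difference with its uncertainty.

If specific killing is consistently lower at 1% oxygen, report that cytotoxicity is impaired under these conditions. The student's straightforward reading then stands. Granzyme B staining can provide supporting evidence, but the conclusion does not depend on it. Limit the claim to low-dose IL-15, since high-dose or feeder-expanded cultures retain more killing capacity in hypoxia.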